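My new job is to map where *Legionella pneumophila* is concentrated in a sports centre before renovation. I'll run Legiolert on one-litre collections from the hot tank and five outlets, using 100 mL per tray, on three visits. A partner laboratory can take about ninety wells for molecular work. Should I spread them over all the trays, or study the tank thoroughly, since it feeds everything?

My map will equate one reaction with one species in six different niches. If an overlooked population shares a marker, its doings get attributed to the target. I'm reminded of a mouse gene-deletion tool meant for blood vessels, which in skin also acts in nerve sheaths, so that vessels can be blamed for nerve defects.

Here the overlooked population would be another bacterium browning or clouding the wells from one outlet. I'd draw a false hot spot and misdirect the renovation.

I'll spread the wells, because an outlet can saturate tray after tray falsely while the tank's positives all confirm. Before discarding each tray, I'll take five random positive wells, including both sizes, for species-specific PCR. That could use all ninety tests, so if any fail, I'll mark that tray unquantifiable unless I can arrange extra testing of its remaining positives and recalculate.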